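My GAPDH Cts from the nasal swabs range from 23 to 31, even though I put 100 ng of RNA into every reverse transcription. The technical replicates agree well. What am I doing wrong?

Quite possibly nothing at the bench. My best bet is that your 100 ng contains very different amounts of human RNA. Nasal swabs yield variable mixtures of human and bacterial RNA, often with DNA, and the concentration reading doesn't tell you which you have. Eight cycles is about 250-fold, though, so more than one thing may contribute. Your tight replicates largely clear the qPCR pipetting.

I'd consider these, in order:

- The input is overestimated. NanoDrop is unreliable below roughly 20 ng/µL and also counts DNA. Remeasure with Qubit RNA HS, and DNase treat if you haven't. Qubit still counts bacterial RNA, so the lasting fix is collecting more epithelium, using flocked swabs at a consistent site with a fixed number of rotations.
- Some samples are degraded. Put swabs straight into lysis buffer or stabiliser, use random primers, and keep amplicons around 70 to 120 bp.
- Mucus or guanidine is inhibiting the reactions. Dilute samples need more eluate to reach 100 ng, so they bring in more inhibitor. Use less, or clean them up on a column.

To separate these, take three good and three poor samples and run the cDNA neat and at 1:10, with a second reference such as RPLP0 and no-RT controls. Dilution should add about 3.3 cycles, and a much smaller shift means PCR inhibition. To catch RT inhibition, dilute the RNA before reverse transcription too. If both references are late and dilute normally, you have little intact human RNA, and a Bioanalyzer trace will help distinguish degradation from bacterial rRNA. If only GAPDH moves, replace it. The no-RT controls matter because GAPDH pseudogenes can make DNA-contaminated samples look deceptively good.

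If the references track together, most of your samples are probably usable. Normalise to the geometric mean of two or three, set a reference Ct cutoff before comparing groups, and don't interpret an undetected target in a late sample as low expression.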